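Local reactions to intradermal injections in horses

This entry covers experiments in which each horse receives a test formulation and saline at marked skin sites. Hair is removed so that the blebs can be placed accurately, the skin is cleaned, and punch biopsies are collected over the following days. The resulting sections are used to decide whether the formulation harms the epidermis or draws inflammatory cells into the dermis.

Most people would shave and scrub a few days ahead, then inject once the skin appears settled. However, microscopic ulcers and dermatitis can still be present then, including at saline sites.

1. Clip gently, and defer shaving until immediately before biopsy. Inflammation then has little time to arise.
2. Pilot this schedule with biopsies. Its benefit is untested, and appearance cannot confirm an intact epidermis.
3. Give every injection site the same cleaning and local anaesthetic, so that handling cannot imitate a treatment effect.
4. Collect prepared, uninjected skin and untouched skin. This pair reveals what preparation did.
5. Include vehicle-only horses, since systemic responses can raise counts at a treated horse's saline sites.
6. Score the epidermis and both dermal layers separately and blind, so that surface injury does not dominate the result.
7. Compare dermal calprotectin-positive cell counts within each horse, because H&E grades can miss differences.
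8. Assign ulcers to the formulation only if they exceed the control background. Equally ulcerated sites cannot demonstrate safety, as existing damage may conceal new damage.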